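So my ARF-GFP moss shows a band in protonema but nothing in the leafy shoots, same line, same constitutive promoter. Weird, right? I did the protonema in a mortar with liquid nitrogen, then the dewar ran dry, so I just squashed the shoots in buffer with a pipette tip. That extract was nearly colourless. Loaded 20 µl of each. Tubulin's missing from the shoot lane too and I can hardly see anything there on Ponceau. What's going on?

Your shoot extraction almost certainly failed. A colourless extract, a blank Ponceau and no tubulin all say that hardly any protein reached the lane, so it tells you nothing about ARF-GFP yet. Leafy shoots are tough, and a pipette tip leaves most cells intact.

Repeat with both tissues treated alike:

- Blot 50 to 100 mg dry, removing any agar, and grind to a fine powder in liquid nitrogen. If the dewar is still empty, use a bead mill or a cold mortar with a little sand and buffer.

- Add about 2 µl of 2x SDS sample buffer per mg, heat at 95 °C for five minutes and spin. Leave the blue dye out until afterwards so you can check that the supernatant is properly green.

- Match protein loading, aiming for about 20 µg by a compatible assay or balancing lanes on a quick Coomassie gel. Check the Ponceau before using any antibody.

If tubulin comes back and ARF-GFP is still missing, a real difference becomes worth considering, since constitutive promoters vary between moss tissues and ARFs can be regulated by degradation. At that point, look at GFP in live shoots and compare transcript levels. Low RNA would point to expression or transcript stability, and normal RNA to translation or protein turnover.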